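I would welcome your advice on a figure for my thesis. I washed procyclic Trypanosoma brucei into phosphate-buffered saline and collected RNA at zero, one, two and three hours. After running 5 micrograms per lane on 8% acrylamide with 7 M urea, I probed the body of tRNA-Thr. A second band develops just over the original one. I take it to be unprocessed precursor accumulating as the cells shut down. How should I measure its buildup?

A new band just above tRNA-Thr after starvation is exactly where the CCA-less form runs in this organism on your gel. It is three nucleotides shorter than mature tRNA yet migrates more slowly, so its height is no evidence of a precursor.

Your most useful experiment is a direct test of the end. Deacylate the three-hour RNA with mild alkali and split it. Incubate one portion with CCA-adding enzyme, CTP and ATP, and the other without enzyme. Run both beside your time-zero sample. If the upper band is trimmed tRNA, adding nucleotides should move it down to the mature position.

The portion without enzyme also tests for charging, since a shift caused by an amino acid would vanish after alkali. Reprobe for leader and trailer to test your precursor idea.

Next, add a refed sample, in which the band should quickly disappear, and sequence the tRNA to see whether tailless reads follow the same trend. If repair, sequencing and timing agree, plot upper/(upper + lower) as the trimmed fraction, leaving out any much smaller fragments.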